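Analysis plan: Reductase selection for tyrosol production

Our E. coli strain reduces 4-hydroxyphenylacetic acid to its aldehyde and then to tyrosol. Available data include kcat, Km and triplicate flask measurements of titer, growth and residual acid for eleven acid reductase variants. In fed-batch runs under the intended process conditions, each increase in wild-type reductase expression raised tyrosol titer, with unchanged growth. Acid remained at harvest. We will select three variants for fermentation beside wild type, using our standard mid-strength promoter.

The three slots will go to the most active variants that perform acceptably in flasks. A slot for a deliberately slow variant is warranted when a reactive intermediate might outrun its removal at fermenter flux, harming cells and reverting to acid. Here, raising reductase expression in the fermenter increased titer at no cost to growth. That shows the reductase step limits production over the tested range, so we will read residual acid as a need for more activity.

1. We will exclude variants whose flask growth or titer falls clearly below wild type, judged against the variation among triplicates. Good kinetics in a purified preparation cannot compensate for an enzyme that fails in cells.

2. For each remaining variant, we will calculate v = kcat × S/(Km + S) at low, middle and high plausible intracellular acid concentrations, S. Rates will be reported relative to wild type. We will also tabulate kcat/Km, which governs the rate when substrate is scarce.

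3. We will select the three variants that rank highest across those concentrations. Where the order depends on S, we will prefer those that stay above wild type throughout. Flask differences within replicate scatter will not alter the selection.

4. The selected strains and the control will be run with the same promoter, medium, induction and feed. We will sample tyrosol, acid and biomass over time, and assay the aldehyde where practical. Final tyrosol titer will be the primary outcome.

5. We will compare each growth curve and acid profile with the control. A variant will advance if it gives more tyrosol while maintaining growth.

6. The leading variant will be confirmed in replicate fed-batch runs before adoption or further mutagenesis. If titer stops rising with activity, we will next examine the downstream aldehyde reductase and its cofactor supply.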